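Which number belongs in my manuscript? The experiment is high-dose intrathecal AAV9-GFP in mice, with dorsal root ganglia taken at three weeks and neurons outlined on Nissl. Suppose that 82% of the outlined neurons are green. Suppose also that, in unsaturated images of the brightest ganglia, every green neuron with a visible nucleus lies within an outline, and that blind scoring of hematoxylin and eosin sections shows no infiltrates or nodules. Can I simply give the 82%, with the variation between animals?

Yes, that is the number to give.

Your type of experiment is one in which Nissl-based counting can fall short. After high intrathecal doses of AAV9-GFP, some very bright neurons in mouse sensory ganglia lack the stain. They are left out of both the green count and the total, which pulls the percentage down. Some neurons are also replaced by nodules of satellite cells, in which case the count describes only the survivors.

The details you supply answer both concerns. You are looking at the brightest ganglia, with GFP below saturation so that it cannot conceal nuclei, and every nucleated green neuron is already outlined. There are no extra cells to add to the numerator or denominator, so a recount would return the same value. Your blind histology separately shows no lesions, so you have no damage to qualify the result with.

There is no reason to extend a GFP search to the remaining samples. Calculate green outlined neurons over all outlined neurons for each mouse, mention the overlay and histology in your methods, and publish the 82% with its spread.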